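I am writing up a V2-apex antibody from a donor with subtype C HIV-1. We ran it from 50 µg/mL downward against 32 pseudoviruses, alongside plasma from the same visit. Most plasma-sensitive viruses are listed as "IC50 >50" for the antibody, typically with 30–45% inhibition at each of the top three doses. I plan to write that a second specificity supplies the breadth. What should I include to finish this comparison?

Hold that sentence. Similar inhibition across three doses points to a plateau, and your IC50 column is labeling real neutralization as resistance. Higher doses will not fix that.

1. Refit with y = T/[1 + (m/c)^h], estimating maximum T, midpoint m and slope h across concentrations c.

2. If low plateaus hold up, rescore all 32 viruses using absolute IC20 = m × [20/(T − 20)]^(1/h). Require T above 20 and a repeatable dose response reaching 20% by 50 µg/mL.

3. Titrate irrelevant and weakly neutralizing antibodies identically. The former should have no IC20, and the latter should remain narrow. This cutoff has had little validation, so raise it if control scatter demands, without reference to plasma.

4. Check overlap with plasma ID50 above 100, and calculate Spearman's coefficient for IC20 versus ID50, tying resistant viruses at the weakest rank.

5. Test whether your antibody-resistant apex mutants lose plasma sensitivity too.

Good overlap, a strongly negative coefficient and shared escape would support one specificity, perhaps with more potent relatives supplying the actual titers. Publish each maximum and breadth at IC20, IC50 and IC80, without implying protection.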